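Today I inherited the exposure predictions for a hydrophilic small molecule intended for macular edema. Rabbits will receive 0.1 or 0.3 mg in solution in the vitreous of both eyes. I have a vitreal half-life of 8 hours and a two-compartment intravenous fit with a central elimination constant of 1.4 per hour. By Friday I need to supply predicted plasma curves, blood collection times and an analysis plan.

Most people would start by piping vitreal loss straight into plasma, which predicts a peak within a few hours. But my half-life only tells me when drug leaves the vitreous. If a similarly slow stage follows, that shortcut could roughly double the peak and put next-day levels severalfold too low. I need to prepare for both outcomes.

I will track amounts in vitreous (A), transit (B), central (C) and peripheral (P) compartments:

dA/dt = −k1·A

dB/dt = k1·A − k2·B

dC/dt = k2·B − (k3 + k5)·C + k4·P

dP/dt = k3·C − k4·P

Counting both eyes, A starts at 0.2 or 0.6 mg, and everything else starts at zero. Plasma concentration is C divided by central volume V. I fix k1 at 0.087 per hour and take k3, k4, k5 and V from the intravenous fit, with proportional weighting for the rates.

Nothing I have determines k2. I will simulate direct transfer, feeding k1·A into C, and then transit with k2 at 3·k1, k1 and k1/3. Using Tmax ≈ ln(k2/k1)/(k2 − k1) + 1/k5, whose first term becomes 1/k1 at equal rates, I get transit peaks near 7, 12 and 20 hours.

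The schedule matters most, since fitting cannot replace missing samples. Evidence for the delay is thin and labs disagree, so I must check early times too. I will request 0.5, 1, 2, 4, 6, 9, 12, 16, 20, 24, 36 and 48 hours. If the first sample is highest, the peak may have preceded it.

After confirming dose proportionality, I will fit one k2 across both doses with the other rates fixed. I will free V only if it was imprecise, checking that it stays within its original confidence interval.

Finally, I will compare rise, peak and tail, since both models give an area of dose/clearance. If k2 greatly exceeds k1, direct transfer will do.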